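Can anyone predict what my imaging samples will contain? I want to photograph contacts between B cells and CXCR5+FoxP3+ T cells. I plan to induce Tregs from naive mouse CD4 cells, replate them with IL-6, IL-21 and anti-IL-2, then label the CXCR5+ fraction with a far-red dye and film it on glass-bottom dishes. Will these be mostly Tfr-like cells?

Best answer: You are treating an identity acquired in one culture as fixed during the next. Newly induced states often need continuing support, so withdrawing it while applying an opposing signal can undo them.

Here anti-IL-2 removes the support, while IL-6 and IL-21 oppose FoxP3. Expect most CXCR5+ cells to lack it, so you would largely film non-regulatory contacts. Tregs from immunised mice tolerate the two cytokines with TGF-β, whereas yours will not.

None of the three additions is needed, because TGF-β also induces CXCR5. Activate naive cells with just TGF-β, anti-IFN-γ and anti-IL-4 from the outset, titrating from 5 ng/mL TGF-β and 10 µg/mL per antibody. Don't add IL-2 or replate. By day 3.5, roughly 40% or more should carry both markers. After filming, fix and stain for FoxP3 to identify them.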